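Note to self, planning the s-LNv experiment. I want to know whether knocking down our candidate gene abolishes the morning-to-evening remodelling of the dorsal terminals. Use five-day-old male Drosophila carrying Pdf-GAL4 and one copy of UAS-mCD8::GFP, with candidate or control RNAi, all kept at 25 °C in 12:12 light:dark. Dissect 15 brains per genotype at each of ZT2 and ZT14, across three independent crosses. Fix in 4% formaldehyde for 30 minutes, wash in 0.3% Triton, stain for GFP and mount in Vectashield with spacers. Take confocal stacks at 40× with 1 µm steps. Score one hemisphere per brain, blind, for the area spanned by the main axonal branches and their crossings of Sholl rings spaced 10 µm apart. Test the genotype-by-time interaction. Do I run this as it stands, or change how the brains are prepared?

The preparation would mislead if it changed the measured arbor differently across genotypes or times, so that an interaction appeared or vanished for technical reasons.

Fixation is the first candidate. Formaldehyde and detergent can distort fine membrane protrusions, but the readout is the spread of main axonal branches over tens of micrometres, which 30 minutes in 4% formaldehyde preserves well. Modest shrinkage should affect all groups similarly. Flattening under the coverslip could inflate area, but the spacers address that, and 1 µm steps at 40× are adequate for following these branches across rings 10 µm apart.

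The more serious possibility is that apparent retraction reflects loss of label. That would matter with PDF staining, because the peptide content of the terminals cycles. Here the marker is a stable membrane GFP, amplified by antibody and scored for geometry, so main branches should remain traceable at both times. Both genotypes carry one reporter copy and an RNAi construct, which also makes unequal GAL4 dilution an unlikely explanation. Light exposure during the ZT14 dissection lasts minutes in ordinary handling, whereas gross remodelling develops over hours.

That leaves the assumption that this preparation can reveal remodelling at all, and the design already tests it. The control RNAi brains should be more spread at ZT2 than at ZT14, so a procedure that erased the difference would expose itself there instead of passing as a knockdown phenotype. The two times sample the established open and compact states. Blind scoring, one hemisphere per brain and three independent crosses protect against scoring bias, double counting and a peculiar batch, while the interaction directly tests whether the morning-to-evening change differs between genotypes.

Run it as it stands, with no change to how the brains are prepared. Confidence is high that the method suits this question.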